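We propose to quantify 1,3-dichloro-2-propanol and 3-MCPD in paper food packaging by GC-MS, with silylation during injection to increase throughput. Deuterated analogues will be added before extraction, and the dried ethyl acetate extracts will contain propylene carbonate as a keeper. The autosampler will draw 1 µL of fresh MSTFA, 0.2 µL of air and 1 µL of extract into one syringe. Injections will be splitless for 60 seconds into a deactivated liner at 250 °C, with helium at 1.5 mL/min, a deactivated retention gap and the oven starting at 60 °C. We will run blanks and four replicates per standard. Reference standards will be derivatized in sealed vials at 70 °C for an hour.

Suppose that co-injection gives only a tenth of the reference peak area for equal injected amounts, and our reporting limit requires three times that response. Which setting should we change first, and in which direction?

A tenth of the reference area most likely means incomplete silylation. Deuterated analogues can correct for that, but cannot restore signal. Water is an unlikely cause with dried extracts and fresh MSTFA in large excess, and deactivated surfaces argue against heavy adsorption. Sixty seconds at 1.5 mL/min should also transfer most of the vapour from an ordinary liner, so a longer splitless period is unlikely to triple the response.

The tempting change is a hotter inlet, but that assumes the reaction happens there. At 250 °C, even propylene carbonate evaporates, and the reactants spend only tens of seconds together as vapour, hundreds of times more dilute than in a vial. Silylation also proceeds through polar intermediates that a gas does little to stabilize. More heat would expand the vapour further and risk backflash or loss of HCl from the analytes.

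Could the inlet already be too hot to keep the reagent with the analytes? MSTFA boils near 130 °C, so at 250 °C it probably flashes off and leaves the liner before much has reacted. Below that boiling point, it should linger in the propylene carbonate film with the chloropropanols, concentrated and still warmer than your reference vials. Cooling too far would slow the reaction and leave derivatives behind when the split vent opens, so I expect the response to pass through a maximum.

I would lower the inlet temperature first, comparing about 80, 100, 120 and 150 °C with your present setting, using four replicates each and changing nothing else. Results with cooler inlets are mixed between laboratories, so check the threefold gain on your own instrument before relying on it. Judge by absolute derivative areas, since ratios to the deuterated analogues would hide the change, and choose the temperature at which the weaker analyte reproducibly reaches 30 percent of the reference. Run blanks after high standards, because a cool liner may accumulate keeper and residues.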